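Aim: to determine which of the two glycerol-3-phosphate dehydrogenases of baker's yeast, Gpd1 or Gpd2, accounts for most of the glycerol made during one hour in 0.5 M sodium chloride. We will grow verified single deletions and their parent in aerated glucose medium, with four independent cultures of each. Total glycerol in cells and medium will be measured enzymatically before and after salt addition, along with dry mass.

For each culture, we will subtract starting glycerol from final glycerol and divide by dry mass. We will then report each mutant's mean as a fraction of the parent's, with a confidence interval. These fractions need not sum to one, because the remaining enzyme may compensate.

Product measurements can mislead when they are used to choose which copy to test for a separate behavior. In passaged Acinetobacter baumannii AB5075, ppk1B disruption lowers starvation-induced polyphosphate, but it is the ppk1A mutant whose biofilm and motility decline. Findings on this vary among labs, so a project judging such targets should check product and behavior for every paralog in its own strain.

Our question concerns the product itself under one defined condition, and knockouts with product measurements answer it directly. No behavioral assays or inhibitor treatments are needed. We will name as the main producer the enzyme whose deletion removes most of the glycerol increase, and state that conclusion for one hour of salt stress in this medium.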